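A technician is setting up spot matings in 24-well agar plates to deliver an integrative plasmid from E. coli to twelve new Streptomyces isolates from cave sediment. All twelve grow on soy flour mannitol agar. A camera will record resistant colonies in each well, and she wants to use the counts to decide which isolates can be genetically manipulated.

Expected count equals viable recipients × transfer and integration probability × recovery probability. The probabilities depend on conditions as well as the isolate, so a zero on one agar cannot establish intractability. Growth alone measures neither probability. Therefore, give every isolate both casein starch and soy flour mannitol wells, each containing 10 mM MgCl₂, since the winner cannot reliably be predicted. Cross these with ET12567/pUZ8002 and methylating S17-1, which sometimes raises yields tenfold or more. Recovery also requires recognition, so photograph for at least ten days and test glossy, sporeless colonies by PCR.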